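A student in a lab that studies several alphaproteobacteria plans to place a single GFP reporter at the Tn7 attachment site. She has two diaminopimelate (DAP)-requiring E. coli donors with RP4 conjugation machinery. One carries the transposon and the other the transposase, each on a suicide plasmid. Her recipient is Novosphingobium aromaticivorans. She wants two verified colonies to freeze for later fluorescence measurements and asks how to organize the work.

Question 1. When does mixing two donors with a recipient fall short, and is this such a case?

It can give no colonies at all in wild-type Rhodobacter sphaeroides, even with RP4 machinery in both donors. For that host, a conjugal helper strain belongs in the first attempt, with transposase pre-expression in the recipient as the fallback. This student's recipient is N. aromaticivorans, where triparental mating works. Yields vary, but she is building one strain and needs only a couple of colonies. The ordinary method suits her.

Question 2. What steps should she follow?

First, she grows the recipient and both donors, giving the donors their plasmid antibiotics and 300 µM DAP. She washes the cells into antibiotic-free medium and adjusts each culture to OD600 3.

Next, she mixes 1 mL recipient with 200 µL transposase donor and 400 µL transposon donor. She pellets the mixture at 4,000 × g, spots it on antibiotic-free agar containing DAP and leaves it for 4 hours at 30°C.

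Finally, she resuspends the spot in 1 mL and plates it with the antibiotic that selects for the transposon. These plates contain no DAP, so the E. coli cannot grow. Plating both diluted and undiluted suspension allows for the variable yield.

Question 3. How does she know she has finished, and would a higher yield be worth extra work?

She restreaks several colonies and runs PCR across the junction between chromosome and transposon. Resistance identifies candidates, and the expected junction product confirms insertion at the intended site. A helper does increase recovery in this species, but surplus colonies add nothing to a job that requires two. Pre-expressing the transposase would add strain construction and plasmid curing. She should run the triparental mating, freeze two PCR-positive clones and proceed to her fluorescence measurements.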